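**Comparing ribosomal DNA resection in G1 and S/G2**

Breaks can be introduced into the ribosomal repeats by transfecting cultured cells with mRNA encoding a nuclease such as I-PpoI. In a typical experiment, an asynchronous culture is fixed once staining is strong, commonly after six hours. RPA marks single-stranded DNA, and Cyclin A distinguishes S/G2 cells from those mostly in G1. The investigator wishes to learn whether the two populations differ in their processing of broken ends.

An expressed nuclease goes on cutting while the investigator waits. Because accurate repair restores its target, a longer incubation also means a longer period of damage. Substantial nucleolar RPA is nearly confined to S/G2 during the first two hours, but emerges in G1 from approximately four. A lone six-hour endpoint thus understates cell cycle dependence and may conceal it altogether, however often it is replicated.

The procedure below depends chiefly on its first step.

1. Prepare samples fixed 0, 1, 2, 4 and 6 hours after mRNA addition. Where only one is feasible, use two hours, by which time most nucleoli are capped.
2. Establish that both populations are cut to a similar extent early on, using γH2AX and preferably nuclease staining.
3. In an unfamiliar line or delivery system, designate as primary the earliest sample showing damage in both populations and RPA above background in S/G2.
4. Score internal and peripheral nucleolar foci. Early foci may precede caps, and capping is not itself evidence of resection.
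5. Derive a threshold from a catalytically inactive control. Plot, for each population over time, the positive fraction: damaged cells with RPA ÷ total damaged cells.
6. Validate the readout by its sensitivity to CtIP depletion or MRE11 inhibition and by accompanying RPA2 Ser4/Ser8 phosphorylation.

Early separation followed by convergence indicates stage-dependent prompt resection, with G1 resection arising after extended exposure. These should be stated as distinct conclusions. Break persistence is the proposed cause of the second, but it has not been tested directly, and intrinsically slow processing in G1 would yield similar curves.

The timings are approximate and supported in few human cell types. Late G1 signal may be more prominent in untransformed epithelial cells than in cancer cells. Other loci, and brief insults such as irradiation, require their own time courses.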